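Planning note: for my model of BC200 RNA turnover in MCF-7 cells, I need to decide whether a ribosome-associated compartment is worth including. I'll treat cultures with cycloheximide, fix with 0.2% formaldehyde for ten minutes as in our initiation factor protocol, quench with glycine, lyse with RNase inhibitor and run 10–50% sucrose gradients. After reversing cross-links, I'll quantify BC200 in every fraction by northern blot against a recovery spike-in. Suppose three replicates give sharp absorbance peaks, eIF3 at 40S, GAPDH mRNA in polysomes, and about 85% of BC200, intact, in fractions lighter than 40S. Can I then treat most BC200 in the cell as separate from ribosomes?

Our northern tells us where BC200 sediments after lysis, dilution and hours of centrifugation. RNA that was free in the cell will run light, but so will RNA that sat on a ribosome and fell off along the way.

We can dispose of several other routes to a light signal. The BC200 is intact, so we aren't counting degradation fragments. The spike-in corrects uneven extraction across fractions. Sharp peaks and polysomal GAPDH argue against ribosome breakdown or wholesale runoff, and three replicates make a one-off handling error unlikely.

That leaves whether fixation held any BC200 contacts in place. Finding eIF3 at 40S looks reassuring, but eIF3 is a large complex with extensive contacts on the subunit, and a good deal of it can stay bound without fixation. GAPDH mRNA is threaded through stalled ribosomes and needs no cross-link either. BC200 could associate much more loosely, through partners such as SRP9/14 or poly(A)-binding protein, and retaining it might require several links to form in the same complex. Mild formaldehyde captures only some contacts, and a dose chosen for initiation factors has no established efficiency for these. We could therefore get 85% light BC200, with every control looking perfect, even if much of it had been ribosome-associated.

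Before dropping the compartment, we should run a formaldehyde titration, say none, 0.2%, 0.5% and 1%, tracking BC200 against total input, including the material cleared from the lysate. Since stronger fixation can trap bystanders, we should reprobe for a small cytoplasmic RNA not expected on ribosomes, such as a Y RNA. A selective shift of BC200 into ribosomal fractions would argue for the compartment. A light fraction that stays near 85% with good recovery would make omitting it much more defensible.

On the single condition described, the risk that we released BC200 during preparation remains too real to treat most of it as separate in the cell, so we keep the compartment provisionally, with its size unfixed.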